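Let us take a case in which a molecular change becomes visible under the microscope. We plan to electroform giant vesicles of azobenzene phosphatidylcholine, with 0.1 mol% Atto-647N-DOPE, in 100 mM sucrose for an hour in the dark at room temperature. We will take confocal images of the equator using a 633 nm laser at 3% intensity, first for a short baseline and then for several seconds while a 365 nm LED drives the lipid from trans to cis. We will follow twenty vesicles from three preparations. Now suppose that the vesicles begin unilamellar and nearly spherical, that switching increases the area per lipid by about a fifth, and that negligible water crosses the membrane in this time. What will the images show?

We begin with geometry. A sphere has the smallest area that can enclose a given volume. To take up 20% more area and remain spherical, a vesicle would need about 10% more radius and 30% more volume, which is impossible without water entering. We can express the resulting slack as the reduced volume, the actual volume divided by that of a sphere with the same area. It falls from nearly 1 to about 0.76, far more than slight undulations can accommodate.

Could the fluorescent label itself cause shape changes, by altering the membrane or promoting oxidation? It accounts for only one lipid in a thousand, Atto-647N is a photostable dye, and we excite it briefly at low power. Any effect should be tiny beside a 20% expansion. The dye and red laser are also present during the baseline, and 633 nm light barely affects azobenzene, so we can attribute a sudden change at UV onset to switching.

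The extra membrane must therefore go into a new shape, with the details depending on each vesicle's starting tension and any imbalance between its leaflets. Some protrusions will leave the focal plane, so we should not expect the equatorial outline to show all the added area.

We will see steady, nearly circular rings during the baseline that, within seconds of UV exposure, become floppy and distinctly noncircular, elongating or forming lobes, buds and sometimes tubes.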